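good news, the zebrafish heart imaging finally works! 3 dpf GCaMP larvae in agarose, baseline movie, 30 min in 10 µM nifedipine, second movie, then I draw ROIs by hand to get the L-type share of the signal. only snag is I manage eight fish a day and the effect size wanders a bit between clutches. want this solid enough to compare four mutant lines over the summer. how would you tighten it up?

I'd mount fish in batches, automate the ROIs, and compare each mutant with its own siblings, so that clutch variation largely cancels.

- Mount 8 to 12 larvae in an agarose mould and stagger dosing so each gets 30 minutes. Movies of 10 to 20 seconds at 50 to 100 frames per second should let you manage two or three batches daily.
- Hold the bath at 28 °C, match developmental stage, and keep agarose cover thin and consistent.
- Use fresh, light-protected nifedipine and run 0.1% DMSO controls in every clutch. Blue excitation can degrade it, so minimise exposure. Keep any tricaine constant.
- Suppress motion, since nifedipine changes contraction and therefore the artefact. Try para-aminoblebbistatin, or a tnnt2a morpholino if losing blood flow won't confound your phenotypes. A red reference fluorophore is better if hearts must beat.
- Segment atrium and ventricle automatically, check against your hand-drawn ROIs, and report background-subtracted ΔF/F and rate separately.
- Image blind and genotype afterwards. Start with about eight fish per genotype and treatment from each of three or four clutches, refining that from your current variance. Test the genotype-by-treatment interaction with clutch as a blocking factor.

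First, pilot 1, 3, 10 and 30 µM with a time course, because incomplete equilibration could explain the wandering. Call the result the nifedipine-sensitive fraction, as blocking L-type entry also removes the store release it triggers.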